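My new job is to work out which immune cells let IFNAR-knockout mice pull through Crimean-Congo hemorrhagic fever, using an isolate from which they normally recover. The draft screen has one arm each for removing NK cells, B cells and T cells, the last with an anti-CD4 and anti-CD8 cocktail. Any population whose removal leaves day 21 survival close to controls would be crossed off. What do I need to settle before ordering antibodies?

The cocktail arm could make me cross off the wrong cells. There is an isolate for which removing either T-cell subset kills most of these mice, while removing both spares more of them. Other labs and models do not always give that ordering, so I must test ours.

That means isotype, CD4-only, CD8-only and cocktail groups in the first run, matched on sex, cohort and total antibody. I will inject 200 µg of depleting antibody intraperitoneally on days −2, +3, +10 and +17, and verify selective loss in day 8 livers.

Survival also needs company. Daily weights and tissue RNA in survivors around day 21 can expose the slow recovery and poor clearance that a death count misses.

Should a single depletion prove deadlier than the cocktail, I will repeat it and assess each subset against isotype. Otherwise the single arms tell me about dominance or compensation. Crossing off T cells requires confidence intervals that exclude meaningful effects on all three readouts. I am ordering enough antibody for four groups.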